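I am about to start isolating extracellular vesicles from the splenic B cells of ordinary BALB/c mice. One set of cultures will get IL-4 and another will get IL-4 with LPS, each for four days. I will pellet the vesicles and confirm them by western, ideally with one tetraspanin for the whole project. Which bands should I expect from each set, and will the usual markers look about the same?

Be prepared for the markers to differ between your two sets, but let a pilot tell you how. The known pattern comes from seven-day splenic B-cell cultures from Cγ1-Cre CD63-emGFP reporter mice. There, IL-4 alone reliably gives CD9 but not CD81 or CD63, and LPS plus IL-4 gives all three strongly. Your mice are wild type and your cultures are shorter, so that is a risk to check in your system. CD63 is the least safe to predict, since the reporter probably contributes to its strong signal.

Compare all three before committing to one.

1. Set up both conditions at your intended doses. Reasonable starting values are 10 ng/mL IL-4 and 3 µg/mL LPS, with 10% exosome-depleted serum.
2. Incubate the same medium without cells beside them for your four days. This will reveal any background from serum.
3. Clear all three media of cells and large debris, then centrifuge at 118,000 × g for 70 minutes at 4 °C.
4. Load 10 µg of vesicle protein per lane under non-reducing conditions. Add a blank pelleted from the same volume of medium as the IL-4-only sample.
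5. Probe for CD9, CD81 and CD63 with antibodies that recognize the mouse proteins. For CD9, use Cell Signaling 98327S at 1:1000.
6. Judge each marker against the blank. A band clearly above it supports that marker for that condition, although cell debris could contribute. A band matching the blank cannot qualify anything.
7. If a marker is absent under both conditions, test its antibody on a known positive sample. Missing CD63 may simply reflect your lack of the reporter.

Do not discard an IL-4-only pellet merely because one or two markers are absent. Choose a marker that clearly beats the blank in both sets, or assign one to each set if none serves for both.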